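A rat nibbling a biscuit may ignore a filament pressed against its chin with 15 grams of force, the top of a usual paw-testing set. Stronger filaments do make it withdraw, so the paw set would misreport a sensitive chin as numb.

A bacterium with a weakened CRISPR defence may likewise show no protection against phage plaques, although it still rejects incoming plasmids. The many infection cycles behind each plaque probably obscure what remains. The two cases share a logic: a real response lies outside the test's working range.

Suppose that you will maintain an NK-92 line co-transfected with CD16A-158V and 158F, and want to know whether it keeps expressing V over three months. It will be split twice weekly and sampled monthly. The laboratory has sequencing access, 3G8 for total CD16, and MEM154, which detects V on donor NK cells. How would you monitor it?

Demonstrating loss means trusting a negative, and a detector proven on strong signals may give one while plenty remains.

- Donor NK cells match the paw and the intact defence.
- The transfectant matches the chin and the weakened defence.
- "Only F remains" matches "numb" and "inactive".

Staining could thus make you abandon a line that still expresses V. MEM154 can bind weakly to V-expressing, clearly 3G8-positive NK-92, probably because their receptor numbers are so much lower than donors'. A good donor control doesn't turn that faint signal into evidence for F alone.

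Pressing harder has no proven equivalent here, so switch readouts, as with the plasmids. Deep-sequence cDNA across residue 158 at the start and monthly, with parental and no-reverse-transcriptase controls. Compare V's share with its starting value, which need not be half, and follow total surface receptor with 3G8.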